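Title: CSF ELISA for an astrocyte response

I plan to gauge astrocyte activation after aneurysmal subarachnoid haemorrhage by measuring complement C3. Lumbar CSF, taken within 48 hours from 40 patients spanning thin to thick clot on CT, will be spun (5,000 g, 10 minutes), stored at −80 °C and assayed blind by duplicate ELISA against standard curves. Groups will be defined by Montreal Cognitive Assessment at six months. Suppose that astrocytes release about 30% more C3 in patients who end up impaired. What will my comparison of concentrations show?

Let's start with what lets us read a CSF protein as a brain signal. That approach grew up on clear fluid behind a reasonably intact barrier, where little plasma protein gets in. Within 48 hours of an aneurysm rupturing, we have neither condition, because arterial blood has entered the compartment we are sampling.

Now we put in rough numbers. Plasma contains about 1,000 mg/L of C3, mostly from the liver, while normal CSF contains a few mg/L. If we generously credit astrocytes with 3 mg/L, a 30% increase adds about 1 mg/L. Just 1% blood by volume adds about 5–6 mg/L, so a difference of only 0.2% blood between patients matches our whole signal. Across thin to thick clots, we can expect differences many times that size. Spinning removes the cells but leaves their accompanying plasma C3, and the ELISA cannot tell where a molecule was made.

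Could the blood average out between groups? That is unlikely, because heavier bleeds tend to produce worse outcomes. Our impaired group will probably have more blood and more barrier leakage, giving us bias as well as scatter.

We should therefore expect high, widely variable concentrations, probably higher in the impaired group, but mainly reflecting bleed burden. The 30% astrocyte difference will be buried, and we could get much the same result without it. Paired CSF and plasma C3 and albumin, together with clot grade, would show how much plasma entry explains, although subtracting so large a contribution is unlikely to recover so small a signal. For the astrocyte question, we would do better with a CNS-enriched marker such as GFAP, accepting that it also reports injury, and still adjusting for bleed size.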